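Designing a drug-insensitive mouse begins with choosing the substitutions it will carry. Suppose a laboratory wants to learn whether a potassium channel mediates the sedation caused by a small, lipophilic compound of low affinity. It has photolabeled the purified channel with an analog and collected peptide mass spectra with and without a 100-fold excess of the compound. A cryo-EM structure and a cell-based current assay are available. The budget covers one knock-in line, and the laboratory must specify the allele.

The animal experiment is interpretable only if the allele removes the channel's drug response while sparing its normal function. If a functional pocket is overlooked, the mouse may still become sedated, and the channel may be wrongly dismissed.

Selecting only sites protected by the parent compound invites this error. For simple competition, labeling falls to (1 + P/Kp)/(1 + P/Kp + L/KL) of its control value, where P and L denote free probe and parent, and Kp and KL denote their dissociation constants. When both compounds are present at ten times their dissociation constants, about half the labeling persists, however large the molar excess. Joint occupancy of a pocket can also defeat protection. The allele should therefore be chosen in stages.

1. Record every secure adduct, and treat unobserved regions as untested. Compute efficiency as labeled area/(labeled area + unlabeled area).
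2. Vary the probe over its active range, for instance from 3 to 100 μM in roughly threefold steps. Give weight to early labeling that saturates. Absolute efficiency is a poor guide because residues differ in reactivity.
3. Replicate the competition with little probe, and retest resistant sites near the limit of measurement.
4. Among sites labeled at low concentration, place protected ones first. Retain reproducible unprotected ones as unresolved candidates, pursuing those backed by structure, simulation or function. Place nonsaturating sites and those requiring high concentrations last. Downgrade any site whose domain can be deleted without loss of drug action.
5. Dock or simulate both molecules in the drug-stabilized state. The parent's pocket may be one or two helical turns, about 5–11 Å, from the modified residue.
6. Mutate the lining and record baseline currents and drug responses in cells. If a response remains, examine the unresolved candidates and test combined substitutions before ordering the mouse.

Direct evidence that protection misses real sites is limited, and neither the cause nor the frequency is established. A useful check is whether the ranking recovers any site already known by other means. Strict filtering is adequate for obtaining a few confident hits, but this allele depends on a fuller map.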